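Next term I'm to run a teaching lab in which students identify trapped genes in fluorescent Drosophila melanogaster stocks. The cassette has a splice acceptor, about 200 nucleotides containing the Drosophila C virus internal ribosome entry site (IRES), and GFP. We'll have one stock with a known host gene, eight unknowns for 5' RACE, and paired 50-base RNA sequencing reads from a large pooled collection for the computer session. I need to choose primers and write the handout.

The IRES between the acceptor and GFP is what catches my eye. A trap with this same IRES can fluoresce in Anopheles stephensi while splicing to a cryptic acceptor just before the reporter, cutting the IRES out. That isn't established for flies, but it gives me reason to check before ordering primers against sequence that might be missing.

**Before term.** I'll scan the cassette for acceptor motifs to flag candidates. To learn which is used, I'll run RT-PCR on the known stock from its upstream exon into GFP, with a control omitting reverse transcriptase, and sequence every band. The designed junction alone would make IRES primers fine for that stock. A downstream junction would keep me in GFP. If both turn up, I'll quantify them individually, as PCR gives shorter products an advantage.

**At the bench.** For the unknowns, we'll start with all antisense RACE primers in the GFP coding sequence, which either form retains. Students must submit unexpectedly small bands for sequencing too.

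**At the computer.** The handout will give these steps:

1. Confirm that GFP's first 14 bases have no fly genomic match, lengthening the tag if necessary.
2. Find exact matches in both orientations.
3. Keep those pointing toward a mate that matches at least 47 GFP bases.
4. Read upstream to where the cassette ends, trim its bases away, and map at least 15 host bases.
5. Run another search for the designed junction, which is too distant for these reads to reach.

I'll tell them to expect the tag to resolve only about a tenth of the pooled events.

**For the report.** Students will compare junctions with host splice donors, consider insertions within exons, and confirm position and orientation by genomic flanking PCR. Each pair will draw the transcript they actually sequenced and, if it lacks the IRES, work out whether GFP is in the host reading frame.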